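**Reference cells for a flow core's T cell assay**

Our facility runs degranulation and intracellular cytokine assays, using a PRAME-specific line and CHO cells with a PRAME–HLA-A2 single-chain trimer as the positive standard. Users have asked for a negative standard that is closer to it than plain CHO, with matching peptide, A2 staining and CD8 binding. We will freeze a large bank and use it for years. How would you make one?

**Accepted answer**

Start by swapping valine 152 for glutamate in the PRAME trimer, counting along the mature A2 heavy chain. V152E can eliminate activation while keeping expression and CD8 function intact. Many other helix changes merely weaken the ligand, and T cells still respond. Even the classic K66A may fail two of your requirements, since it can remain stimulatory and can stain more dimly despite the peptide linker.

Qualify the mutant before freezing anything, because V152E is established for only a couple of specificities.

1. Test transient transfectants against your line for around three hours, adding other helix mutants as backups.
2. Reject any that raise CD107a, IFN-γ or TNF above plain CHO.
3. Pick stable clones with high A2 staining equal to your positive standard, and test again.
4. Confirm CD8 function by showing that a nonstimulatory trimer with the mutation amplifies responses to a small amount of coexpressed wild-type agonist.

Label the bank as validated for that T cell line only, and have users recheck it with their own receptors.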